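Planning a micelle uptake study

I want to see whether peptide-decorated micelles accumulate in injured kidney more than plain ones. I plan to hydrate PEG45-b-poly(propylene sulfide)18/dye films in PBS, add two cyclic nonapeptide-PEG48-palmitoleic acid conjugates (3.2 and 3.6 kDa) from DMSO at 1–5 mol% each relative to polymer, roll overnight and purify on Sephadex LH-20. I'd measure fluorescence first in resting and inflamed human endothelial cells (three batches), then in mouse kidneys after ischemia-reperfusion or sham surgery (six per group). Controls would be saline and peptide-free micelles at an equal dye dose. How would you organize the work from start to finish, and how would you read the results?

The conjugates insert into the micelles, so could they restructure them enough to change uptake without any peptide binding? At your highest loading there is one lipid tail per ten polymer chains, adding roughly 2% to the core mass. Each tail also carries a large hydrophilic group, which favours the curved, spherical form this polymer already adopts. Expect similar spheres with a slightly thicker corona, making plain micelles a reasonable control.

1. Prepare three batches, taking plain micelles through the same DMSO addition, rolling and LH-20 steps. Record size, peptide incorporation and dye fluorescence, then match doses.

2. Test each loading on resting and inflamed cells for a fixed time. Wash, subtract the saline background, and treat batches as replicates. Choose the lowest loading that gives a strong preference for inflamed cells.

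3. Randomize injured and sham mice to saline, plain or decorated micelles. Keep injection and collection times fixed, perfuse, and measure kidney, liver and spleen fluorescence blind. Use CD31-stained sections to locate the kidney signal.

4. Test the interaction between formulation and injury, since leaky, injured kidneys may retain more of either micelle.

A decorated-to-plain ratio above 1 that is larger after injury supports injury-selective targeting, especially if the cells agree. A similar boost in sham and injured kidneys means greater uptake without added selectivity. If both formulations rise equally with injury, accumulation is passive and the peptides add no detectable benefit.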